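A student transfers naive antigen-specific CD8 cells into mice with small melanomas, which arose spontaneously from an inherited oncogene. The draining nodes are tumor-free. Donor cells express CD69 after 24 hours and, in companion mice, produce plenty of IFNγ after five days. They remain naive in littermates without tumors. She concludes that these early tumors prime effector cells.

1. When would such a response mislead?

It would mislead just after tumor injection, which probably boosts priming artificially. Established lung melanoma nodules, even stable ones draining to clean nodes, can activate CD8 cells yet induce little IFNγ.

2. Does that artifact threaten her conclusion?

No. Her tumors arose spontaneously, so there was no inoculum.

3. How should she proceed?

She should report effector priming relative to the littermate controls. Outcomes vary across laboratories and models, so she should check both readouts again before extending the claim to another tumor.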